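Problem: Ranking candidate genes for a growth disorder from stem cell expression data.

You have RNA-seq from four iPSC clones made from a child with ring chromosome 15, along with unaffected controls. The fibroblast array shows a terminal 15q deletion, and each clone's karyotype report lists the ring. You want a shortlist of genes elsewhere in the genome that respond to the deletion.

Most people would first pool the clones as carriers of the fibroblast deletion and compare them with controls. That shortlist may reflect other dosage changes entirely. Rings in iPSCs can shed large segments even when the fibroblasts are stable and every metaphase retains a ring. Banding shows little of what the ring contains.

Establish each clone's dosage before ranking anything:

1. Run a SNP copy-number array on DNA from the harvest that supplied the RNA, and compare it with the fibroblast profile. This step matters most.
2. Convert each segment's log2 ratio L to copies with C = 2 × 2^L, calibrating against regions of known dosage.
3. Assign one or two copies only where C fits within noise. Model intermediate values continuously, and flag gains.
4. Look for two copies with chromosome-wide homozygosity. Such a clone has replaced the ring with a duplicate normal homologue and no longer carries the deletion.

Build the comparison from those measurements. If no matched DNA survives, report both the labels and the shortlist as provisional.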